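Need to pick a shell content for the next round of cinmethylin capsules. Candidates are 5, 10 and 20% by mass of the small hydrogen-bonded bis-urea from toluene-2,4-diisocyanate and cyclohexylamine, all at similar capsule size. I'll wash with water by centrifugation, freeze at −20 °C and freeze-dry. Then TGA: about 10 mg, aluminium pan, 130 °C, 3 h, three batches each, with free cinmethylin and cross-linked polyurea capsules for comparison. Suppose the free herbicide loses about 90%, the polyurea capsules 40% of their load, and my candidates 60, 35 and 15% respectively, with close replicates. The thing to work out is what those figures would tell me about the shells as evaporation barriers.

The shell is held together by hydrogen bonds, so would it survive 130 °C? Rigid aromatic bis-ureas of this kind pack through multiple strong hydrogen bonds and typically melt or decompose at roughly 200 °C or above, leaving a wide margin. The figures would agree with that. A melted shell should let most of the herbicide escape, much like the free liquid, and a minor molten additive could hardly cut the loss from 90% to 15%. Heat damage is therefore an unlikely explanation.

With similar capsule sizes, more shell material means thicker or more complete walls, matching the steady fall in loss. All three candidates would be acting as evaporation barriers, retaining about 40, 65 and 85% of their load against 10% for free cinmethylin. The 5% shell is leakier than cross-linked polyurea, which retains 60%, the 10% shell is about comparable, and the 20% shell is clearly better in this accelerated test. For limiting evaporation, I would take 20% into the next round.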